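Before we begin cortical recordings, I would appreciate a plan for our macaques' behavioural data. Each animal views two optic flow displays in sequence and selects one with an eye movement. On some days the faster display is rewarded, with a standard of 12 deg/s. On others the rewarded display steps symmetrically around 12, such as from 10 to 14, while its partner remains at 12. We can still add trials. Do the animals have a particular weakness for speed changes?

Choices like these arise from noisy speed estimates, combined in any way that earns a reward. With a step from 10 to 14, a monkey can compare the displays' beginnings or endings, which differ by 2 deg/s, and never register the 4 deg/s step. Crediting it with needing all 4 doubles its apparent threshold. Dividing by 10 instead of 12 compounds the error.

The essential move is therefore to measure both tasks between displays. Define d as the ending speed minus 12, and Δ as the steady test speed minus 12. For each animal, fit proportion correct against these quantities, keeping both in retinal units, and take thresholds at a shared criterion such as 80%. Your main figure should show d/12 next to Δ/12. Put 2d in a clearly labelled supplement, remembering that a gap confined to that scale does not demonstrate a weakness.

Next, bootstrap a confidence interval for each monkey's d/Δ. If every estimate has independent Gaussian noise σ, the steady task gives d′ = Δ/(√2σ). Comparing endings gives d′ = d/(√2σ), predicting a ratio of 1. Comparing how much each display changed gives d′ = 2d/(2σ), predicting 0.71, which still makes the full step 1.41 times the steady threshold. A ratio reliably exceeding 1 would suggest the weakness you are asking about.

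Also verify the baseline, since distance or duration varies along with speed. On faster-display days, slip in pairs with identical speeds where one display runs longer and its dots travel farther. Compare choices with 50% using a binomial test. A bias toward the longer display suggests distance use, and a bias away suggests duration use.

Finally, little firm evidence shows which strategy observers adopt, and a ratio near 1 is only consistent with endpoint comparison. If your recordings must concern the step itself, vary base speeds between displays enough to make endpoints uninformative. The end-speed prediction will then no longer directly apply.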